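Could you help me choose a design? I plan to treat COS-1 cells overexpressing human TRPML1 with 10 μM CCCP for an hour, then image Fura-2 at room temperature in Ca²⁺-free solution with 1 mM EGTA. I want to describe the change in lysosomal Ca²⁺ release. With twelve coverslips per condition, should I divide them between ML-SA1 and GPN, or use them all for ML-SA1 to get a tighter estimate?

Entry through channels at the cell surface is the usual objection, but your bath has no free Ca²⁺ to enter. What matters more is that a single readout would combine two quantities that your pretreatment can move in opposite directions. Whenever a reservoir's outlet is made easier to open, the reservoir may run down between challenges and yet discharge faster on demand. Replication cannot separate those changes.

Here mitochondrial oxidants sensitize the outlet, TRPML1. Twelve ML-SA1 coverslips would give you a precise increase, and hide a probable loss of stored Ca²⁺.

Divide them, six for each probe. GPN bypasses TRPML1 and roughly reports content, and you should expect its response to fall as the ML-SA1 peak rises. Overexpression doesn't prevent this, probably because sensitized gating more than compensates for partial depletion. Titrate ML-SA1 beforehand to a dose well short of its maximum, or the increase may vanish. Then express each baseline-subtracted peak relative to its own vehicle control, and report the two ratios together, since their opposite movement is what suggests a continuously active channel.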